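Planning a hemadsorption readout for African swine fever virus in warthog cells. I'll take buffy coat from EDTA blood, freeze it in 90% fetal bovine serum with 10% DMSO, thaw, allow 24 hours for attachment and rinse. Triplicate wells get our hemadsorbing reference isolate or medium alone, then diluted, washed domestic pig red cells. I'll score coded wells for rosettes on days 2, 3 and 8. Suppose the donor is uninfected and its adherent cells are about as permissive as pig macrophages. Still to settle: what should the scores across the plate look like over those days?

Rosettes form when infected monocytes and macrophages display the viral CD2v protein, which binds pig red cells. The first question is whether enough of those cells reach the assay. Freezing kills most granulocytes, but monocytes generally survive well in serum and DMSO, and attachment followed by rinsing enriches them and removes residual EDTA. Losses would have to leave a very sparse layer to prevent scoring, which is unlikely with an ordinary thaw.

Warthog cells might also bind foreign red cells without infection, since macrophages carry lectins and clear damaged erythrocytes. To confuse the result, this would have to produce many densely coated cells. Warthogs and pigs are close relatives, the red cells are washed, and rinsing removes most donor antibody and lymphocytes. Occasional attached or engulfed red cells are plausible, but widespread rosetting is not, and the medium-only wells would reveal it.

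The inoculated triplicates should therefore be positive and the medium-only wells negative throughout. With a typical inoculum, distinct rosettes should be present by day 2 and be more numerous by day 3, appearing as rings or berry-like clusters of red cells on individual adherent cells. By day 8, infection will probably have rounded, detached or lysed many cells, so rosette counts may fall amid the debris, although a low inoculum could peak later. A late decline does not overturn an earlier positive score. Control wells should retain their adherent cells, with red cells lying loose and moving on gentle rocking.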